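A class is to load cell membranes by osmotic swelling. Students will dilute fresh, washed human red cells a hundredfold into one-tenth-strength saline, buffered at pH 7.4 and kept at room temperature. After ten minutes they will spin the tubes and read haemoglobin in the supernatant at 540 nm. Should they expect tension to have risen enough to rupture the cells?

Damage from a shift in pH is a natural concern, but the solution is buffered.

The prediction depends on added volume pulling an envelope tight, and envelopes with room to give can postpone this. Mildly shocked neutrophil-like cells may nearly double in volume with no evident gain in tether force, probably because their folds open. That finding varies among laboratories and needs checking whenever such cells are used.

Such protection lasts only while the available area meets the demand. A red cell has no comparable folds. It rounds from a disc into a sphere at roughly 1.6 to 1.7 times its resting volume, after which its membrane can stretch by only a few percent. One-tenth-strength saline drives it far past that limit.

The ordinary prediction therefore holds: tension rises until the membrane ruptures. Run the exercise as written, and expect a red supernatant with essentially complete haemolysis.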